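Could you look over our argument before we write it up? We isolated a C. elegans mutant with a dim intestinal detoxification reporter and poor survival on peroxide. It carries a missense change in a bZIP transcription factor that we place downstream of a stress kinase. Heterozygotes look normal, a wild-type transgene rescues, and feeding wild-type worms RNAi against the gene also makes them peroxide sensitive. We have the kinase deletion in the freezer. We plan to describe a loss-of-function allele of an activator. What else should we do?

Put the mutant itself on that RNAi before you write. Some factors repress their targets until a signal turns them into activators. A version stuck repressing can be recessive and rescuable, perhaps because normal protein outcompetes it. Removing the factor also lowers survival, since induction fails. Your results therefore fit two opposite defects.

1. Feed mutant and wild-type worms the RNAi clone or empty vector, and score fluorescence and survival separately. If the mutant brightens, its protein was actively holding the reporter down. Expect survival to recover only toward the null level. If nothing changes, verify the knockdown before concluding anything.

2. Obtain nulls, preferably two independent ones. If RNAi restored fluorescence, you can mutagenize the mutant, pick bright descendants and look for stop codons within the gene.

3. Calling your allele m, compare m/m, m/+, m/null, null/+ and null/null with wild type. Simple loss of function should be no worse than having no protein. If both m/m and m/null are worse than null/null, the product has a harmful activity, however normal m/+ looks.

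4. Measure several endogenous targets in nulls and wild type, with and without peroxide. Lost induction shows a positive role. Normal untreated levels leave repression possible, because resting kinase activity may already relieve it.

5. Cross a null to your kinase deletion. If this lifts the kinase mutant's low basal expression, the factor represses when signaling is absent. Together with lost induction, that supports a switch. The double should resemble the factor null, and weaker suppression suggests other kinase outputs. Confirm that adding back the wild-type factor lowers expression again.

Loss of function is the right reading if your allele is no worse than the null in every readout and effective knockdown fails to revert it. The evidence for this trap comes from one gene, so its frequency is unknown. For now, write "recessive missense allele" and leave out "activator."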